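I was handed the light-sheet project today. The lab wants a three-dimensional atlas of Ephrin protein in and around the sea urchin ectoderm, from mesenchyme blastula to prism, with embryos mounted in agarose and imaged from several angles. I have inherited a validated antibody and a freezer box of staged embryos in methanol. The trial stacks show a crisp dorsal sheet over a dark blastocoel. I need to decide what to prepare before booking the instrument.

I should collect new embryos and fix every stage for 20 minutes in PEM-buffered formaldehyde. Most of the Ephrin I am supposed to map is on basal cytonemes, and the freezer stock will have lost them. That crisp sheet identifies the right tissue, but its inner boundary could be short by as much as 15 µm. Formaldehyde in seawater or PBS would leave me with the same omission, however many views I fused.

I'll begin with fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8, at room temperature. I need to drain the embryos well to limit calcium carryover, add at least 20 volumes, and go gently with the PBS washes.

Those amounts are generic, so I'll try them on spares with phalloidin, alongside seawater formaldehyde. I'll inspect these by confocal first, since threads 0.1–0.2 µm across may be faint on the light sheet. In the real samples, I expect dorsal threads with both actin and Ephrin, and ventral threads with actin alone. The methanol stacks stay out of any intensity comparison.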